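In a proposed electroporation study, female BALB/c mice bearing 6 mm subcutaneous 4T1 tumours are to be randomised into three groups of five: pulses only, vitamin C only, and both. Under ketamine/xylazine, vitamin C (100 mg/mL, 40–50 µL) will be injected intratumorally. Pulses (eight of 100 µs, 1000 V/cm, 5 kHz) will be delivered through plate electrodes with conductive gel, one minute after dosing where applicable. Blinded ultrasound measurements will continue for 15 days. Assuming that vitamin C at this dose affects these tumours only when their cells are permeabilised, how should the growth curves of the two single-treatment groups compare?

Consider first a tumour cell in the pulses-only group. Eight pulses at 5 kHz pass in under two milliseconds. Its membrane becomes permeable, it loses potassium and ATP, and it admits some calcium. Over the following minutes it reseals and begins restoring its gradients, while local vessels constrict and then recover over hours. These settings are in the usual reversible range, so most cells resume dividing. Some may die near the plates, where the field is uneven, but even losing a fifth of them would cost only about a day at a rough doubling time of three to four days. The ascorbate naturally present in mouse plasma is thousands of times more dilute than the injection, so pulses alone do not recreate the combined treatment.

A cell in the vitamin-only group is bathed in concentrated solution, which diffuses and drains away over minutes to hours. It receives no pulses, so under the stated assumption the vitamin leaves its growth unchanged.

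The injection itself might still injure it. A 6 mm tumour holds roughly 110 µL, so 40–50 µL is a substantial addition that will stretch the tissue and tear cells along the needle track. However, the track occupies around one percent of the volume or less, and pressure falls as fluid escapes. Lasting shrinkage would require destroying much of the tumour, including its proliferating rim, which is unlikely. The vitamin-only group also receives the same injection as the combined group, so injection damage would not be unique to the combination.

The two single-treatment curves should therefore rise steadily and largely overlap over the 15 days, with at most brief swelling or a slight early lag after pulsing. Both should approximate untreated growth, although these three groups cannot demonstrate that directly. Any marked delay should be confined to the combined group.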